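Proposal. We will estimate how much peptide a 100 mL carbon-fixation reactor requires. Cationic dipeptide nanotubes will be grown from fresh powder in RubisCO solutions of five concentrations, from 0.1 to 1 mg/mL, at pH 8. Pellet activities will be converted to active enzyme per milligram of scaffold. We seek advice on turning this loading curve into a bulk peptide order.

Review. Precipitation at high enzyme loads comes to mind first, but your series stays well below the roughly 2 mg/mL where that is expected. My concern is that you infer a carrier's capacity from activity after manufacturing the carrier around its cargo. If the starting material impairs the cargo, a penalty of the process gets recorded as a limit of the product.

That will happen here, because these dipeptides inhibit RubisCO until they are assembled, after which it binds them and keeps working. Your curve could understate achievable loading about tenfold, and inflate the order accordingly. It might not even describe the same bottle later, as powder that forms tubes in storage can give higher activity.

Base the estimate on preformed tubes freed of monomer. Briefly sonicate 10–20 mM peptide, let it stand for three days at room temperature, and sediment it at about 400,000 g for an hour at 4 °C. Resuspend in fresh buffer, and only then run your enzyme series against 0.8 mg/mL scaffold for 16–20 hours at 4 °C. Size the order from those pellets' activities, allowing for peptide discarded in the first supernatant.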